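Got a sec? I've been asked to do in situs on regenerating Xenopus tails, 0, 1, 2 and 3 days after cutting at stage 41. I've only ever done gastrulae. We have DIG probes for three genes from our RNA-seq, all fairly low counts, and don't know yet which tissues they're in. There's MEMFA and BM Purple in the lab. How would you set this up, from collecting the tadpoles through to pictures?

I'd use your gastrula protocol with more permeabilization and longer development, and pilot it on healed day 1 or 2 tails before committing the time course. The main trap is the notochord: its sheath keeps reagents out, so a fresh cut can stain while a healed or uncut tail looks falsely negative, mimicking a gene switched on by injury.

Anesthetize in about 0.02% buffered MS-222, remove the last third to half of the tail, and recover in 0.1x MMR at a constant 22°C or so. Collect 15 to 20 per probe per day, plus uncut siblings, matching day 0 to your RNA-seq timing. Use albinos if available. Fix in MEMFA for 1 to 2 hours at room temperature and store in methanol at -20°C.

After rehydrating, cut every tail off about 0.5 to 1 mm ahead of the amputation plane to open the notochord. Make each PBS wash 10 minutes, with 0.2% Tween. Start with 10 µg/ml proteinase K for 15 minutes at room temperature, also trying 10, 20 and 30 to find what reveals the healed notochord but spares the fin and bud, then acetylate and refix for 20 minutes. Prehybridize for several hours, hybridize overnight at 60°C with 0.5 to 1 µg/ml probe, and do your usual stringency washes. Block, incubate in anti-DIG-AP at 1:3000 overnight at 4°C, and wash at least five times for an hour each, then overnight. Baskets save a lot of damaged fins.

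Include sense controls, a notochord probe such as col2a1, and a regenerate marker such as fgf20. Add each gene's highest-count day to the pilot. Develop in BM Purple with levamisole in the dark for about 24 hours, or less if sense controls darken. Faint probes can take up to three days, with fresh substrate daily and nights at 4°C. Stop all time points for a gene together, judging by the healed tails even if day 0 saturates.

Postfix, bleach if pigmented in 1% peroxide, 5% formamide and 0.5x SSC under a lamp, and photograph laterally on agarose with fixed settings. Record how many show each pattern, and section a few to identify the tissue. Access may still differ between days, so don't read intensity as abundance.

If a gene stays blank or its notochord signal comes and goes, hybridize directly on cryosections to rule out access, or try HCR for cellular resolution and multiplexing.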